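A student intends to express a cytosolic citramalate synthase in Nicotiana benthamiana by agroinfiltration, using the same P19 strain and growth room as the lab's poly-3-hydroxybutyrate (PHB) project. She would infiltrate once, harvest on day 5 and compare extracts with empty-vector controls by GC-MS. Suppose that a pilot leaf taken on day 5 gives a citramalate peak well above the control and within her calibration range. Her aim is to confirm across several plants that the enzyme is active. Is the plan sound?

Yes, and the reason follows from what makes up the measurement. After correction for recovery and tissue mass,

amount in a test leaf = background + net product from the introduced enzyme.

The empty-vector leaves estimate the first term, so

net product = test amount − control amount.

Activity is demonstrated when this difference clearly exceeds the scatter between plants. Nothing in that condition requires the product to have reached its maximum.

Harvest timing becomes a problem when the difference is too small to see. A blank then fits either an inactive construct or a working one whose product is still below detection. This can happen with cytosolic PHB in these leaves on days 3–5, which is why such constructs are re-infiltrated on day 5 and judged on day 13.

Her day-5 citramalate signal is already above background and measurable, so she has no ambiguous blank to resolve. Another infiltration and eight more days are unnecessary for showing activity. The ordinary procedure follows directly from the subtraction:

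1. Infiltrate several plants once with the synthase and P19 strains. Give control leaves of similar age the empty vector and P19 at the same density, so that the enzyme is the only intended difference.
2. Harvest both sets on day 5, then weigh and freeze the tissue.
3. Extract soluble metabolites as for the pilot, with an internal standard. Keep the extract, because citramalate is soluble and would be lost in the washes used to clean up a polymer sample.
4. Quantify against authentic citramalate and divide by tissue mass.
5. Subtract the control value and assess the difference using plants as replicates.

The answer will describe day 5 and need not be the highest attainable yield, which she is not asking about. She should go ahead with one infiltration and the day-5 harvest.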